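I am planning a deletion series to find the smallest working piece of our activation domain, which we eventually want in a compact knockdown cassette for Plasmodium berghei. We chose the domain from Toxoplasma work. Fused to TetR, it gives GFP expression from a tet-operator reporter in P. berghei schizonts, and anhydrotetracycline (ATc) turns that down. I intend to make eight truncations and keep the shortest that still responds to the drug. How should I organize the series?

The fluorescence in these parasites is the sum of autofluorescence, promoter leak, transcription driven by TetR itself, and whatever your domain adds. ATc removes the last two together by releasing the fusion from DNA. In P. berghei, the TetR share can be practically the whole response, even with a domain that works in Toxoplasma. All eight truncations might therefore pass your test, and you would select the shortest whether or not it did anything.

Start with the complete deletion, TetR alone, and postpone the other constructs.

1. Place TetR-only and the full-length fusion at the same locus as single copies, under identical promoters and with the same reporter. Avoid episomes, whose numbers vary.
2. Set up wild type for background, the fusion with an operatorless reporter to establish operator dependence, and constitutive GFP as a benchmark.
3. Make sure the TetR proteins are similarly abundant.
4. Record fluorescence for each line with and without ATc, in schizonts identified by DNA staining.
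5. Work out (fusion − wild type) / (TetR-only − wild type) from the drug-free means. Replace this fold activation with fusion minus TetR-only if the denominator is almost zero. That is possible, since evidence for the baseline is limited to one reporter design.
6. Proceed only if the full-length fusion significantly outperforms TetR-only in independent experiments. If they are comparable, you have no detectable activity to map.
7. Put each truncation through the same procedure, and choose the shortest that retains the excess. Score ATc repression separately.

For the eventual knockdown, what counts most is enough expression of the target, and beating TetR-only does not guarantee that. Confirm that untreated parasites grow normally and that ATc depletes the protein, and examine any late outgrowth for lost regulation. Validate each life stage you need, because repression can work in blood and cultured liver stages yet fail in oocysts and sporozoites when mosquitoes are fed ATc.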